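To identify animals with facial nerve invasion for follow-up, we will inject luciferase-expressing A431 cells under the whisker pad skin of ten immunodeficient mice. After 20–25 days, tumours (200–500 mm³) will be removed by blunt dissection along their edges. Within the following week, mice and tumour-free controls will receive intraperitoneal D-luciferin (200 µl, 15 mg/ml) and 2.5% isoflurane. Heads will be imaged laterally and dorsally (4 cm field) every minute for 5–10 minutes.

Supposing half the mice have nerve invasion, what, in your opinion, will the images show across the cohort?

Luciferase reports living A431 cells wherever they sit, so the main comparison is between cells inside nerves and cells left in the surgical bed. A 200–500 mm³ tumour contains very roughly 10^8 cells. Blunt dissection along its edge takes no margin, and leaving just 0.1–1% behind leaves 10^5–10^6 cells, which can double a few times within a week. By comparison, a nerve branch 0.3 mm wide invaded over 3 mm has a volume of about 0.2 mm³ and, partly occupied, might hold 10^4–10^5 tumour cells. For the nerve signal to dominate, removal would need to be consistently better than about 99.99%, which is unlikely.

Position is unlikely to separate the two sources. A 4 cm field gives small pixels, but tissue scatters light over a few millimetres, and invasion begins right beside the tumour bed. Deeper extensions are further dimmed by muscle and bone, favouring superficial remnants. Tumour-free controls establish only background light.

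Timing adds a smaller distortion. Intraperitoneal luciferin usually peaks at roughly 10–20 minutes, so imaging immediately after injection would sample a rising signal, with healing tissue adding variation in delivery. That could shift brightness severalfold, but correcting it would not make the signal specific to nerves.

Most or all of the ten mice will therefore probably show a patch of light at the operated whisker pad, while controls remain dark. Brightness will mainly follow residual tumour and regrowth, with no reliable split into five positive and five negative animals. Extensive invasion might occasionally give a tail towards the ear, but its absence would exclude little. Imaging at the signal peak is useful for following recurrence, whereas nerve invasion should be assigned histologically, using cytokeratin and a nerve marker on the excised tumour for initial selection and on the facial nerve at endpoint.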